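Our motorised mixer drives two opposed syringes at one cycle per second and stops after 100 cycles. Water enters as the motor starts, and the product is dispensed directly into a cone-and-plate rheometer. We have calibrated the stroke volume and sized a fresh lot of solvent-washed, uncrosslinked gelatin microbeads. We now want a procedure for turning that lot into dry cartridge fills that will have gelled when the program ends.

Gelatin beads bond under shear once their surfaces are hydrated, whether a hand or a motor pushes the plunger. Let f be the cycle rate, T the mixing time, h the hydration time and r any prior rest in water. Then, approximately,

useful cycles = f × [T − max(0, h − r)],

with a floor of zero. This is a reasoning aid, not a fitted law. The program fixes f and T, leaving two options.

The first is to keep h short. Pumping off solvent under high vacuum lengthens it, even at room temperature. Instead, dry a thin, ventilated layer at atmospheric pressure, 25 °C and about 25% relative humidity for 24 hours. Confirm steady mass and fill the cartridges without evacuating them. A 20 µL water droplet should vanish into the powder in about a second, although that time is only an indicator of h.

The second is to increase r. For vacuum-dried fills, program a 60-minute pause after water enters.

The evidence covers one porcine type A gelatin, so compare paused and immediate runs in triplicate, matching bead size, trapped air and cycles.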